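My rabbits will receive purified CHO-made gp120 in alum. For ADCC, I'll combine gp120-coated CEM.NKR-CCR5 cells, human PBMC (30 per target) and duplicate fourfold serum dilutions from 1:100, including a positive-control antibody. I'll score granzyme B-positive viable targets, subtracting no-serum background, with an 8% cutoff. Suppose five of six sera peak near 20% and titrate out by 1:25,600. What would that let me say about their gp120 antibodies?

Your signal requires rabbit IgG to bind the target, engage a human Fc receptor and trigger granzyme B delivery. The species mismatch could break that chain, but rabbit IgG engages human CD16 well enough to activate NK cells. Any inefficiency would tend to lower the response, so it would not explain away your positives.

The antibodies could also be binding something other than gp120. Rabbit serum can contain natural antibodies to human cells, and immunisation can raise antibodies to residual CHO proteins, neither of which a no-serum background removes. To account for your result, however, they would need to drive granzyme delivery at dilutions in the thousands. Natural reactivity usually fades much earlier, while trace CHO contaminants would also have to attach to the washed targets, which capture gp120 selectively through CD4. Both are unlikely explanations. Preimmune sera and uncoated targets would confirm that cheaply.

Finally, coating determines which antibodies get counted. CD4 occupies its binding site on gp120 and exposes CD4-induced epitopes, so the assay largely misses CD4-binding-site antibodies and favours some that bind poorly to closed Env trimers on infected cells. This limits how far you can extrapolate, but those are still real gp120 antibodies.

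You could say that five of six rabbits made gp120 antibodies able to recruit human effector cells for ADCC against gp120-coated targets, with peak activity near 20% against an 8% cutoff. Report each endpoint where its curve crosses that cutoff, which would be between 1:6,400 and 1:25,600 if the former is the last positive dilution. The 20% describes viable targets that had received granzyme B at the time of reading, so it is not a cumulative percentage killed. Claims about infected-cell killing, neutralisation or protection would need their own assays.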